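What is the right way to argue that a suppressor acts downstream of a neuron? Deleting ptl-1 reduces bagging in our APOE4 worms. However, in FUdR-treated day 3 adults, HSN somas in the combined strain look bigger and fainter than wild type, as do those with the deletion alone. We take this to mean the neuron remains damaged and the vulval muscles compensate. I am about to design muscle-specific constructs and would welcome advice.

Your deletion-only worms have the same big, faint somas. Losing ptl-1 produces that appearance without raising bagging, so it cannot show that the HSN remains damaged, and your case for muscle depends on it.

Before cloning, rescore coded images of all four genotypes along the short axon segment leading to the vulval muscles. Healthy ones drop ventrally, either immediately or after one anterior leg. Flag any with a surplus 90° bend, an odd 45° run or a forward-pointing hook. Although these look like wiring mistakes, they build up in APOE4 adults. Compare flagged proportions with a chi-squared test, and trace lengths for support. Record blebbed, beaded or absent neurons separately, checking absences by differential interference contrast.

If the combined strain has fewer flagged axons than APOE4 alone, in step with bagging, the neuron is partly protected and your premise fails. That still would not identify where ptl-1 acts, so include neuronal constructs in any tissue-specific test. The shape–function link is a population-level finding from one group, which makes agreement with your own bagging counts essential.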